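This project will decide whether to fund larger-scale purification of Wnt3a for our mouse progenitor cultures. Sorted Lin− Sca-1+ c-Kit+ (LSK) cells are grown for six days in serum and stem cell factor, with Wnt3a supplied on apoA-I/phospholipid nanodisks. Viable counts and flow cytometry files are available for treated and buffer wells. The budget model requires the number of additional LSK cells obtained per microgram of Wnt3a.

The usual calculation subtracts buffer yield from treated yield, which credits Wnt3a with everything the particle does. Empty disks can themselves increase total and absolute LSK counts, even with no detectable β-catenin stabilization. HDL's suppressive action in fat-fed mice or LDL-stimulated cultures does not justify assuming otherwise.

Costing will therefore await new runs containing buffer, empty-disk and Wnt3a-disk arms. Disk arms will share lipid composition and doses of lipid and apoA-I. All arms will share feeding times and residual detergent levels.

LSK yield will equal viable count multiplied by the LSK fraction of viable cells. We will report empty/buffer and loaded/empty ratios for total and LSK yields, with comparisons paired by independent experiment. The budget input will be:

Added LSK cells per microgram = (loaded-disk yield − empty-disk yield) / total micrograms of Wnt3a supplied.

Empty disks will also be titrated over six days and costed as a separate option, since evidence for their benefit is limited. Any costing per functional stem cell will require transplantation data.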